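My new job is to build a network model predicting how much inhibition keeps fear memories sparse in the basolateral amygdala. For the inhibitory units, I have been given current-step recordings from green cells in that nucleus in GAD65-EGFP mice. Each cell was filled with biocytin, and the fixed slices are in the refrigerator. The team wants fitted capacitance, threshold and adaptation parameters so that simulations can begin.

I cannot fit these cells as one population. The line is interneuron-selective in cortex, but here perhaps a third of green cells are principal neurons, which would make my inhibitory units partly pyramidal. That share is loosely established, so I will check it with CaMKII staining in several mice. Then I will classify every fill. Dense spines on pyramidal-like dendrites plus CaMKII indicate principal neurons, while sparse spines plus VGAT-positive boutons indicate interneurons. Firing cannot settle it. I will fit confirmed interneurons, then test whether adding unresolved cells changes the predictions.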